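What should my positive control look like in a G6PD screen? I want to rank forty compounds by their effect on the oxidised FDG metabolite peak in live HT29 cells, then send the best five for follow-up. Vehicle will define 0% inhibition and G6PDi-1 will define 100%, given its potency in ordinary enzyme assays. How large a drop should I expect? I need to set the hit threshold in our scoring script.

Run G6PDi-1 against vehicle in live cells before setting any threshold, because your control may go up. In HT29, 50 µM G6PDi-1 increases both FDG uptake and the oxidised products' share, as does 100 µM DHEA. Potency against glucose-6-phosphate oxidation in a tube does not guarantee a falling tracer peak, so your script could discard real inhibitors.

Not every lab gets the same result, so use your own screening medium, ideally starting at 1 g/L glucose. Add the compound with FDG, label for 1 h, and measure uptake per cell and the oxidised share by radio-HPLC.

Also test what the peak depends on, using separate, immunoblot-confirmed G6PD and H6PD knockdowns and a non-targeting control. Without drug, expect about a two-thirds loss for G6PD and little change for H6PD.

If G6PDi-1 lowers the share, it works as a control in your model. If the share is flat, check drug activity and signal above background. If it rises, drop this peak as your inhibition score and shortlist compounds with a direct enzyme assay.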